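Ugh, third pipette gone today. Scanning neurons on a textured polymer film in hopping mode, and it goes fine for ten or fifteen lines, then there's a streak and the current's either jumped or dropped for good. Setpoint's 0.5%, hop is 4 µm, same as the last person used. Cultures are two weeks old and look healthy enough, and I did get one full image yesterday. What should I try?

Try a bigger hop first. Neuronal cell bodies can stand 10 µm or more high, and the film adds its own relief, so with 4 µm you're probably hitting something side on. A lasting current jump means a broken tip, while a drop usually means a clogged one. Yesterday's field may simply have been flatter.

- Start with a 12 to 15 µm hop, if your Z range allows, and run a coarse scan. Then reduce it to the largest local step plus 2 to 3 µm. Begin near the tallest feature's height with enough piezo travel left to retract.
- If it also fails on flat areas, halve the approach speed to reduce overshoot. Your 0.5% setpoint is reasonable, so leave it for now.
- If the current drops without anything tall nearby, suspect debris. Rinse gently into serum-free saline and pass both bath and pipette solutions through a 0.2 µm filter.
- If bare film gives trouble too, check that it's stuck down and isn't flexing or lifting.

For a quick diagnosis, look at the last lines of today's failed scans. Rising height just before the streak, or a cell body there in the optical view, points to a collision.

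If you need data today, pick a 10 to 20 µm field of neurites well away from cell bodies and thick bundles.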